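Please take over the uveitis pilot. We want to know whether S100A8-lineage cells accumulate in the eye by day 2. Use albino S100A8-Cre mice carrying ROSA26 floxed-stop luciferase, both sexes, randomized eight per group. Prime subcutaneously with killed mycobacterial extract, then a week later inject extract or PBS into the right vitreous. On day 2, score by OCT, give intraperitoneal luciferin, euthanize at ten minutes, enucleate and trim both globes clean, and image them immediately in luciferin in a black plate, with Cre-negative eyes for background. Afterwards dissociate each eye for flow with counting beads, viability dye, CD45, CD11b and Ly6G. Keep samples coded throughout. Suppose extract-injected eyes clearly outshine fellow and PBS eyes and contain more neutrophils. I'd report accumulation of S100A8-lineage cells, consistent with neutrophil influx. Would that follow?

Light from this reporter depends on luciferin, oxygen and ATP as well as on the number of labeled cells. Inflammation opens the blood-ocular barriers, so intraperitoneal luciferin could reach an extract-injected eye more readily and exaggerate its brightness. Bathing the globes in luciferin reduces that difference, although it may not equalize delivery through the sclera. This would matter if photon output were converted into cell numbers, but the claim is only directional, and bead-calibrated flow counts do not depend on substrate access.

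Euthanasia and enucleation cut off oxygen, yet immediate imaging limits the decline, and a crowded, inflamed eye should run short sooner. Haze or hemorrhage would likewise tend to dim the affected eye. Neither readily creates the proposed result. Albino tissue avoids absorption by melanin, trimming removes labeled cells in conjunctiva and orbital tissue, and Cre-negative eyes establish background from the unrecombined reporter.

The injection itself wounds the eye, and priming can expand circulating myeloid cells throughout the body. Primed animals given PBS share both influences, while fellow eyes reflect systemic changes within each mouse. Blood retained in dilated vessels could add some neutrophils, but that small volume is unlikely to explain a clear difference, and OCT can show whether cells lie in the ocular chambers. Dissociation may lose fragile neutrophils, which would more likely understate the influx.

Reporter identity also deserves consideration. Cre permanently marks cells that have expressed S100A8, including some monocytes, and inflammation might switch it on in resident cells. However, luciferase is driven from ROSA26, so stronger S100A8 expression does not itself brighten cells already marked. The wording claims a lineage without assigning every photon to neutrophils, and Ly6G counts independently show that neutrophils increased.

The proposed reading follows with good confidence, and the remaining risks affect the size of the signal more than its meaning. Go ahead as planned, and if those results appear, report accumulation of S100A8-lineage cells at day 2, consistent with neutrophil influx.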